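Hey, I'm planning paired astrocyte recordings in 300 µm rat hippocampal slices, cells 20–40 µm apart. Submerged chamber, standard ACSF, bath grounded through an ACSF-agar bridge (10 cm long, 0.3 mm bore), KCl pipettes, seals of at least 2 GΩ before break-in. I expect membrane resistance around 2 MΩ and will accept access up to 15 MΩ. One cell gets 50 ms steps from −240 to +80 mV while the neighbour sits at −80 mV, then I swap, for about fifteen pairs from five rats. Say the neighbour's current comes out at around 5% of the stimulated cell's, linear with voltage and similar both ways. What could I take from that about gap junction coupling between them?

Let's sit in the neighbouring astrocyte during a step. Our pipette holds us at −80 mV relative to ground, but our leaky membrane feels the bath. Roughly 10 nA leaves the stimulated cell at the largest step. Does its local spread disturb us? At 30 µm, tissue contributes roughly 10 kΩ of shared resistance, giving about 0.1 mV, far too little.

But that current must then leave through the bridge. With ACSF at roughly 65 Ω·cm, a 10 cm length and 0.3 mm bore give about 0.9 MΩ. The whole bath therefore shifts by roughly 8 mV throughout that step, driving current through our membrane and pipette. The resulting ratio is the bridge resistance divided by the sum of bridge, access and membrane resistances, or 0.9/(0.9 + 15 + 2), about 5%. It is linear, symmetric and has the same sign as junctional current, and good seals don't prevent it.

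So we couldn't infer coupling from this result, even though the cells may well be coupled, because the ground alone predicts it. We should use a short, wide 3 M KCl bridge downstream or a virtual-ground bath clamp, confirm that a pipette just outside the neighbour sees almost no step, and then test any remaining current with a gap junction blocker.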